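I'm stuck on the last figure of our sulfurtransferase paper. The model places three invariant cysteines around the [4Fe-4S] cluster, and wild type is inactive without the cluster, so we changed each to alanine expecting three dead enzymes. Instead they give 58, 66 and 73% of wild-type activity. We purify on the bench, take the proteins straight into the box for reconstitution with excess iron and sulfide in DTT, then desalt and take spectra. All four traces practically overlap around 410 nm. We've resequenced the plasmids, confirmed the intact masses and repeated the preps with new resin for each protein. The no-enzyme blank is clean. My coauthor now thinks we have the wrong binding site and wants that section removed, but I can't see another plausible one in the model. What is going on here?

Most likely, reconstitution is rescuing your mutants. Two remaining cysteines can sometimes hold a working cluster, with DTT or excess sulfide plausibly replacing the missing ligand, so these results don't rule out your site.

Compare A410/A280 straight off the column with matched air exposure, before reconstitution can hide the defect. If too little cluster survives, purify wild type and mutants anaerobically, skip reconstitution, and compare spectra, iron content and activity. Meanwhile, exchange your existing samples into thiol-free buffer and assay without DTT, using another reductant if needed. Selective losses in the mutants would support rescue, although a bound ligand may survive exchange.

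Also make the three doubles and the triple, check folding, and reconstitute them identically. If cluster and activity fall progressively, you have your figure. If the triple keeps both, reconsider the site and check a mock purification for host activity. Adventitious iron sulfide also absorbs at 410 nm, so color alone proves little. Keep the section pending those results.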